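A gonad biologist would naturally assume that a cell with Foxl2 and without Sox9 is an ovarian granulosa cell. I've been reading that in sex-reversing mouse embryos, supporting-like cells pass that test too. They seem to spread beyond their usual location, so excluding that region doesn't rescue the count.

Plankton ecologists have a matching problem. Primers meant for one diatom genus amplify another in Arctic samples, and the intruder's product is the right size to survive filtering. In both fields, a trusted identifier admits outsiders, and the obvious cleanup misses them.

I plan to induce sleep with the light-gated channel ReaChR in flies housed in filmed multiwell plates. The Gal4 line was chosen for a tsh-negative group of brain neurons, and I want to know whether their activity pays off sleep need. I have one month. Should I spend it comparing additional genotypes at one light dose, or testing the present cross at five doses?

I too am defining a population by one identifier, outside any proof of exclusivity. Extra members would lend their properties to my neurons. The likely outsiders are in the ventral nerve cord, and a dose series would be my size filter: both populations would get more light together, so a tidy relationship would separate nothing.

For one heat-activated driver, sleep induction comes from the brain while the later decrease probably comes from the cord. That is thin evidence for my line, but enough to fear a spurious rebound.

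Genotypes win, then. Since I can't discard stray cells during analysis, I'll exclude them genetically with tsh-Gal80, running crosses with and without it beside matching parental controls. I'll check that GFP leaves the cord and stays in the target. Then I'll test directly whether Gal80 changes induction and, separately, recovery. Only if both phases survive will I pursue homeostasis.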